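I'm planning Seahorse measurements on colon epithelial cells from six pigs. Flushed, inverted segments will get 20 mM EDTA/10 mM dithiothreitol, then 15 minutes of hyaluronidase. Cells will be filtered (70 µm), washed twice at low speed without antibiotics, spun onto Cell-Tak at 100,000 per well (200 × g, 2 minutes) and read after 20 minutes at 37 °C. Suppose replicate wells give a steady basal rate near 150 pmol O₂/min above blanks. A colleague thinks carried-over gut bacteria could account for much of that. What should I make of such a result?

With no antibiotics in the washes, some bacteria will reach the wells, so the question is how many it would take. An active aerobic bacterium uses roughly 0.0001 pmol O₂/min, so even a third of your signal would require about half a million per well, or five per epithelial cell. Most colonic bacteria are strict anaerobes, and the oxygen consumers are a small minority. Flushing and dithiothreitol remove contents and mucus, low-speed washes discard most free bacteria, and 20 minutes allows about one doubling at best. I would take 150 pmol/min as the basal respiration of your epithelial preparation, a plausible rate for 100,000 cells, and analyse it with pig as the replicate.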